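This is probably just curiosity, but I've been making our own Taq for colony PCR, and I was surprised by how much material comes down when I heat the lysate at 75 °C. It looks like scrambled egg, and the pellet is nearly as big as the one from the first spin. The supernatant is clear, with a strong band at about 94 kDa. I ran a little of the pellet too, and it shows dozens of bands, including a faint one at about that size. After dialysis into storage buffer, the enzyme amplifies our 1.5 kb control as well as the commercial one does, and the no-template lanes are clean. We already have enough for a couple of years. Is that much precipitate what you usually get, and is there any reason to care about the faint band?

Yes, that much precipitate is normal, and the faint band is no reason to change anything. Most soluble E. coli proteins unfold and aggregate at 75 °C, and the clumps hold a lot of water, so the pellet looks enormous. Scrambled egg is a fair description of the chemistry too.

The faint band could be a little Taq, either carried down with the aggregates or sitting in liquid trapped in the pellet. It could equally be a host protein, as E. coli has several near that size. With a strong band in the supernatant and years of supply, it isn't worth identifying or recovering.

Your comparison with the commercial enzyme and your clean no-template lanes are the tests that matter for colony PCR. Homemade Taq usually carries traces of E. coli and expression plasmid DNA, so keep running that negative control, particularly with primers against the vector backbone or bacterial 16S genes.

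Aliquot the batch, keep a working tube at −20 °C in 50% glycerol storage buffer, and put the rest at −80 °C. The pellet can go in the waste.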